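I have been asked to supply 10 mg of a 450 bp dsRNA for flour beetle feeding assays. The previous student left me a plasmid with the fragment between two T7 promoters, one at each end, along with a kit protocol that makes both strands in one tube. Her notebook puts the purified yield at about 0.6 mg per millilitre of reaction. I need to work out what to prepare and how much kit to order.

Simple scaling means about 17 mL, but her promoters face each other, and opposing polymerases probably interfere. Outward-facing promoters, each with its own target copy, should give roughly three to seven times more, so I will rebuild first.

From left to right, I need three leftward terminators, the target, a leftward T7 promoter, about 225 bp of spacer, a rightward T7 promoter, the target again, and three rightward terminators. Both copies must have sense on the top strand, or I will make one strand twice. I must confirm that both survive cloning.

I will linearize in the backbone and transcribe 250 fmol per 20 µL for two hours at 37°C. DNase and RNase T1 come before purification, because terminators leave unpaired tails. With that trimming, I should see fewer apparent multimers than with run-off.

Micrograms of purified dsRNA equal A260 × 46.5 × dilution factor × volume in mL. The evidence for the gain is narrow, so I will pilot both plasmids, estimate their full-length fractions on a native gel, and order from the full-length yield.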